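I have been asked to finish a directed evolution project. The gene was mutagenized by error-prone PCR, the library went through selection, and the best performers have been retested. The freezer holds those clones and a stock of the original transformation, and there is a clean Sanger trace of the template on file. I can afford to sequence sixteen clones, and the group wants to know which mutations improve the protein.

To interpret a mutation's count among winners, I need to know how common it was beforehand. The trace cannot tell me, because it can miss variants below roughly 15–20%, and a PCR or cloning bottleneck can make one of those dominant. Its descendants would collect different additional changes and look like independent successes. At starting frequency f, a neutral change appears in all k winners with probability f^k.

I will therefore sequence twelve winners and four random colonies from the original transformation, plated with selection for the plasmid alone. I will list every change, including silent ones that could reveal shared ancestry, and count identical winners once. Anything in both groups is probably background. Four controls can easily miss a variant at 20%, so a claim of enrichment will need more.

Among the remaining changes, I will favor those that cluster or are chemically alike. Each candidate, and any shared substitution, goes singly into a clonally purified, verified parent for comparison in fresh cells. If a candidate fails alone, I will retry it with the shared change.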